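In RNA fluorescent in situ hybridization (FISH), signal from heterocysts, the nitrogen-fixing cells of some cyanobacteria, can vanish as they mature and yet return in later samples. With probes for cox2 mRNA in Anabaena sp. PCC 7120, ethanol-permeabilized heterocysts label until about 20 hours after nitrogen step-down, give no signal at 24 hours, and label again at 48 hours. The late positives include cells that look fully mature. Be alert to this in any FISH time course where signal vanishes as cells build a thick envelope. Stopping at the first blank, or dismissing late positives as new proheterocysts, can cost you usable data from mature cells.

The likely explanation for the gap is that the developing envelope keeps probes out. Signal may return because the envelope becomes leakier with age. Alternatively, the late positives could be younger heterocysts whose thick envelopes have not yet sealed.

1. Keep sampling past a blank time point. A workable schedule is 8–20 hours for developing cells, near 24 hours to locate the gap, and near 48 hours for mature cells. Add intermediate times if you need to know when signal returns.

2. Permeabilize all samples alike. After formaldehyde fixation, use 70% ethanol for one hour at room temperature, 3–5 hours at 4°C, and another hour at room temperature. This works on both sides of the gap, but does not close it and is not known to be better than a shorter treatment.

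3. Stage cells independently of the FISH signal. Reduced chlorophyll fluorescence marks likely proheterocysts, and mature heterocysts also have a thick envelope in brightfield.

4. Check probe access before reading a blank as loss of expression. Fix samples from one culture at about 16, 24 and 48 hours, and compare your target probe, a ribosomal RNA probe and no probe, treating times when the ribosomal probe labels vegetative cells but not heterocysts as uninformative about heterocyst expression. Confirm any apparent loss of expression by RT-qPCR.

The recovery is known for this transcript, strain and protocol, at 48 hours. With other transcripts, strains or protocols, neither count on the same timing nor assume there is no gap, and map the window in a pilot time course. If your heterocysts go blank near 24 hours, continue to at least 48 hours before giving up on FISH in mature cells.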